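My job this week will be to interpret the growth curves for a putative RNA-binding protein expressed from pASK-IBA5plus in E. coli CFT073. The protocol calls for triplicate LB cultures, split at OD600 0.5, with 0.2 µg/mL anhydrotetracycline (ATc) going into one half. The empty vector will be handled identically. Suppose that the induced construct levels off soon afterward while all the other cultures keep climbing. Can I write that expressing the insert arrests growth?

I first need to ask whether the inducer and backbone could produce that picture by themselves. They do slow this strain in LB when 0.2 µg/mL ATc goes in at inoculation, even though cells without a plasmid are not significantly affected. With that schedule, I could not assign the gap between induced and uninduced cultures to the insert alone.

Here, though, the ATc goes in at OD600 0.5. With this host, medium, vector and dose, addition at that density causes no detectable inhibition of the empty-vector strain. The continued growth of my own control would agree with that. I don't need an explanation for the early slowdown to interpret cultures that never receive early ATc.

So the ordinary reading is right, and the protocol needs no change. I'll plot all three replicates, show the two empty-vector curves together and set the induced construct against the induced empty vector. Given the supposed plateau, I'll write that expression of the insert arrests CFT073 growth under these conditions.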